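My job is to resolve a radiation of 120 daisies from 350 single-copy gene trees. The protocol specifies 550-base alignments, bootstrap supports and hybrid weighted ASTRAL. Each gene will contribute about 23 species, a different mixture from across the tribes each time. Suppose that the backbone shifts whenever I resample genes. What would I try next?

Before tuning anything, I should notice that every piece of this puzzle is small relative to the picture. With so little coverage, the normally strongest method may no longer be strongest, and adjusting its settings wouldn't reveal that.

I have 81% missing per gene. I could switch to aBayes supports, see continued instability, and declare the radiation unresolvable when another program might do better. Hybrid weighted ASTRAL wins over ASTRAL-III at 20–60% random absence but can lose at 80%. That is unexplained, and the threshold is only approximate.

My next move is therefore to confirm that the gaps are scattered, since clade-restricted genes would have me try support-weighted ASTRID too, though it is untested in that pattern beyond about 46% missing. Then I'll run Asteroid, unweighted ASTER and ASTRAL-III on the original gene trees and flag their disagreements. If later filtering pushes absences above 90%, where ASTRAL-III can also struggle, I'll feed Asteroid's splits into its search.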